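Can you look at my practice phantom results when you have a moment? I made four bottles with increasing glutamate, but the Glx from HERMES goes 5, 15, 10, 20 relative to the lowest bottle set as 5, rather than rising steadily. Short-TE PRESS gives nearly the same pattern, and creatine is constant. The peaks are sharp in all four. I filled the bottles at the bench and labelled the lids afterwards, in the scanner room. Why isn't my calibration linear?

Most likely the two middle bottles have swapped labels. Exchange them and you get 5, 10, 15, 20, which is perfectly linear if you made equal steps. Labelling the lids afterwards gave an easy opportunity for a mix-up, and agreement between HERMES and PRESS, with constant creatine and sharp peaks, points away from an acquisition or fitting problem.

The other candidates are that the scans were named or loaded in the wrong order, or that the middle bottles received each other's glutamate amounts. Check the file timestamps against your scan notes, then run a quick PRESS on the bottle labelled second. If it now reads about 10, the files were mixed up. If it still reads about 15, the label doesn't match the contents, and your weighing or pipetting notes may show why.

For practice, it's fine to correct the assignment and note that you did. For a calibration you'll rely on, remake the middle two, because reordering bottles by their results can't independently demonstrate linearity. If the fresh ones are still off, remake all four from a single glutamate stock in the same buffer, at about pH 7.2.

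Next time, label the body of each bottle before filling it, since lids can wander, and put that label in the scan name.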